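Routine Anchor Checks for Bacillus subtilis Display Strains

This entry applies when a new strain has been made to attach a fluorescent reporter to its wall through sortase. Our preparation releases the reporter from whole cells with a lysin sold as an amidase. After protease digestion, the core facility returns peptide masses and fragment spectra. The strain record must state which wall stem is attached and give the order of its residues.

1. Search for stems with and without L-Ala (71.037 Da), because neither the lysin's label nor the cells' own hydrolases guarantee its survival. Intact C. difficile digested with CD27L can lose it, and our strains need their own check.
2. Never assign order by mass, because a trimmed tetrapeptide and an untrimmed tripeptide are isomers.
3. Require several stem-specific fragments, because these locate the alanine. Losing 129.043 Da with alanine retained puts Glu first, and losing 89.048 puts alanine last. Losing 71.037 and 200.080 puts alanine first. Subtract 0.984 Da per amidation where applicable.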